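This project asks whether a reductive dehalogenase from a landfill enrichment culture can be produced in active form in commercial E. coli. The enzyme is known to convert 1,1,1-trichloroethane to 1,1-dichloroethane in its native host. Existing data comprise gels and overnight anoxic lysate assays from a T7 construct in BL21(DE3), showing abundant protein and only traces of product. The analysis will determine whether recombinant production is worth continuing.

Declaring E. coli unsuitable now would mistake one weak expression system for the whole species. We will base the decision on trc expression in DH5α, which can substantially exceed BL21(DE3) with native B12 uptake alone. We will include the high-copy uptake plasmid pRSFDuet-btuCEDFB, since it can approximately double cobalt incorporation and activity despite having no polymerase for its T7 promoters there. Because these expectations rest on few enzymes, controls will include identical plasmids in BL21(DE3) and an empty helper vector. The deciding measure will be dichloroethane formed per unit of biomass.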